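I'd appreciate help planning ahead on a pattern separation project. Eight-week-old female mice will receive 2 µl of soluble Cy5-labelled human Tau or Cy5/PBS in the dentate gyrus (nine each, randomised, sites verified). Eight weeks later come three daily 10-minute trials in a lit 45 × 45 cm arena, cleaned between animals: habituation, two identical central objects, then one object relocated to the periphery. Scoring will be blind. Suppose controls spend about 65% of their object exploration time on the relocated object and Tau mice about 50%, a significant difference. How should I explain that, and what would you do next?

This task relies on mice preferring to investigate whatever has changed. An animal that remembers yesterday's arrangement favours the moved object, while one that does not divides its time about equally. The dentate gyrus helps encode that arrangement, and because the score is a proportion of exploration time, general sluggishness largely cancels out.

Since the moved object sits near the wall, I would consider whether anxiety could produce your result. More anxious mice hug the walls and avoid a lit centre, which should favour the peripheral object and push the Tau score up, the opposite of your finding. For anxiety to explain it, the controls' preference would have to be mostly attraction to the wall, and Tau would have to remove that attraction. That is less likely, and it would be evident as extra centre time in the habituation trial you are already running. Mobility is also a poor explanation, because even a slow mouse can cross 45 cm many times in ten minutes.

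I would therefore explain 65% versus 50% as soluble Tau in the dentate gyrus impairing 24-hour memory for object location, consistent with weakened pattern separation. Report each group against chance as well as against the other, alongside the usual total exploration, distance and centre time.

Next, I would vary the displacement in a new cohort. A deficit for small moves with preserved detection of large ones would point specifically to pattern separation, whereas failure at every distance would suggest a broader spatial memory deficit. In the brains from this cohort, map Cy5 uptake and measure granule cell dendrites, spines and doublecortin-positive cells, then relate these to each animal's score. Collecting tissue about 90 minutes after the final trial would also let you use c-Fos to ask whether Tau alters the recruitment of granule cells.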